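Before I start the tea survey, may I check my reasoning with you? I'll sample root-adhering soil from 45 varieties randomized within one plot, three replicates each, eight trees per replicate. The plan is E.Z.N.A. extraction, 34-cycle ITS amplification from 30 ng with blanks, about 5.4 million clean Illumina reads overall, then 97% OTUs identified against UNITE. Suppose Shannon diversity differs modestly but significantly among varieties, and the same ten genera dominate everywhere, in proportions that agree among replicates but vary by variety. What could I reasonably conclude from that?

If this survey gave a wrong answer despite clean blanks, the cause would have to be something that changes real samples according to variety. Field position is an obvious candidate, but your randomization deals with that, so I would look at the later steps.

Working backwards, the first is sequencing depth, which blanks cannot assess. Your 5.4 million reads across 135 samples average 40,000 each. That will miss some rare fungi, but a taxon at 0.1% still yields about 40 reads, and Shannon diversity depends mostly on common taxa. To manufacture a difference, particular varieties would need consistently tiny libraries, roughly a few thousand reads or fewer. That is unlikely and would be evident in the counts. Comparing at a common depth settles it.

Before that comes PCR, where tea DNA from root fragments could amplify in amounts that vary by variety. It would have to consume most of a library or be counted as fungal to matter. With soil as the starting material, fungal-selective primers and removal of nonfungal OTUs, neither is likely.

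Finally, extraction efficiency, ribosomal copy number and 34 cycles of amplification will favour some fungi over others, which blanks also cannot reveal. These biases can distort the percentages considerably, but they apply to every variety. They would not produce reproducible varietal differences from identical communities, although they can affect the size of those differences and close rankings.

You could reasonably conclude that, in this plot at this sampling time, tea variety has a modest effect on rhizosphere fungal diversity and shifts the relative abundances of a shared set of dominant genera. Describe these as ITS read proportions and OTU-level diversity. They would not establish absolute fungal abundance, effects on plant health or the same pattern at other sites, but your main reading would stand.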